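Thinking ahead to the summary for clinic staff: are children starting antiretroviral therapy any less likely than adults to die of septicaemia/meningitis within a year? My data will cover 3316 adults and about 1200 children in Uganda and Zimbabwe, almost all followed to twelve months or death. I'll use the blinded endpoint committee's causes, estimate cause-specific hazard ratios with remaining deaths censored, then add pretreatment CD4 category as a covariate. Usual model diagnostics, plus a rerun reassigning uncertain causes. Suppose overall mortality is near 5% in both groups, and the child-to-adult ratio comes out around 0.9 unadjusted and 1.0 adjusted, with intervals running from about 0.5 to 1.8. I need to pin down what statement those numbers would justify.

A cause-specific hazard describes the death rate among those still alive, whereas staff are asking about the probability of dying from that cause within a year. The two comparisons can diverge if other causes remove many more patients from one group. Here, overall mortality is near 5% in both, so about 95% survive the year. Even quite different timing of other deaths could separate the hazard ratio from the risk ratio by only a few percent, which is negligible beside an interval of 0.5 to 1.8. Censoring those deaths is therefore sound for this comparison.

Precision is the more important limit. The interval accommodates a rate in children about half that in adults, or about 80% higher, so it cannot establish equivalence. The unadjusted 0.9 addresses children and adults as they actually present, while the adjusted 1.0 compares those in the same CD4 category. The shift between them is too small to interpret.

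A justified summary would be: "We found no evidence that children were less likely than adults to die of septicaemia or meningitis in their first year of antiretroviral therapy. Estimated rates were similar, including after allowing for pretreatment CD4 category (hazard ratio 1.0, interval about 0.5 to 1.8), although there were too few deaths to exclude a meaningful difference in either direction. These infections warrant the same vigilance in children as in adults."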